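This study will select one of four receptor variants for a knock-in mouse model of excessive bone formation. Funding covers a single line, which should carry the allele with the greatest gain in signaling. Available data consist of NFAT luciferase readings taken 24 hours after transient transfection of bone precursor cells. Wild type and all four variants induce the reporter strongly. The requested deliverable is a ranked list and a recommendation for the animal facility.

Ranking will use new readings taken about 9 hours after transfection, because overexpressed receptors can reach a shared plateau by 24 hours, making a threefold stronger allele appear ordinary. Each well of a 24-well plate will receive 100 ng each of effector and reporter. The score will be variant induction divided by wild-type induction, both relative to simultaneous neutral controls, with comparable abundance confirmed by immunoblot. Since this timing is provisional, we will verify that signals exceed baseline and still increase with time. If they have flattened, we will reduce effector before nominating an allele.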